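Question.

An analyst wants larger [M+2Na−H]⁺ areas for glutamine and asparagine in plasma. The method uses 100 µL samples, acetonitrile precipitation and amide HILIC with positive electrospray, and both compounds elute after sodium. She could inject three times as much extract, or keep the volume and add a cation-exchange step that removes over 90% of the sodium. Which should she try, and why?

Model answer. The first option increases everything in a crude sample together. Where a constituent interferes with detection, this can cancel the benefit of extra target. Adding more DNA extract can likewise spoil a Nanopore library, reportedly because its buffer inhibits the reaction.

Here the constituent is sodium, which elutes broadly and quenches ionization. Tripling the injection also triples that burden, so she may consume more extract for little gain.

She should try cation exchange, even though her ions contain sodium. Polar amino acids eluting after the sodium peak can give larger disodium areas once most of it is gone. Probably enough remains to form adducts while ionization recovers. This rests on limited observations, and the earliest, least polar amino acids move the opposite way. She should verify removal at m/z 226.95, then compare absolute adduct areas against precipitated-only extracts at equal injection volumes, measuring the gain for each compound.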